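If you worked on tumour signalling, you'd probably trust the label "kinase-dead". Yet LKB1 carrying the K78I mutation can restore immunotherapy sensitivity to tumours lacking the enzyme. The likely explanation is that a little activity survives and a little is enough. An all-or-none outcome can conceal an enormous difference in activity.

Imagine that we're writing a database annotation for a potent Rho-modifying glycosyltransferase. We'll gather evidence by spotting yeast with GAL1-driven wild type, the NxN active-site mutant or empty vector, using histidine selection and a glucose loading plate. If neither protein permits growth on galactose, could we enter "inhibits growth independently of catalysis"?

Again we're asking a slightly altered protein to represent total loss, although a responsive system can register whatever is left. NxN stands where K78I stood, with induction supplying it in abundance. Our entry could deny the very activity responsible.

So we couldn't write that. Galactose can stop even NxN strains, probably through residual catalysis, although noncatalytic toxicity remains possible. And yeast offers an extra comparison: wild type can inhibit on glucose, apparently because repression is incomplete. Set cultures to OD600 1.0, spot fivefold dilutions of independent transformants, and read that supposed loading plate first. If NxN grows like vector while wild type lags, annotate the evidence as supporting catalytic dependence.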